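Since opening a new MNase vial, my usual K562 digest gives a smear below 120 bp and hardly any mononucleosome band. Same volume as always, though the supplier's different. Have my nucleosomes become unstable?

Your nucleosomes are almost certainly fine, and you are overdigesting them. Suppliers sell MNase at different concentrations and use different unit definitions, so the same volume can contain many times more activity. Excess enzyme cuts within the nucleosome core, giving exactly that smear below 120 bp.

Compare the datasheets for a rough starting point, then titrate on one batch of nuclei:

- Try your usual amount and 1:3, 1:10, 1:30, 1:100 and 1:300 dilutions, plus a no-enzyme control and the old enzyme if any remains.
- Keep cell number, calcium, temperature and time constant. Dilute freshly in buffer with about 0.1 mg/ml BSA to limit losses to plastic.
- Stop promptly with EDTA or EGTA in excess of the calcium, treat with RNase A and proteinase K, and run purified DNA on a 2% gel.
- Choose the dose that matches your old pattern. For standard mapping, that is about 70 to 80% mononucleosomes near 150 bp, with a faint dinucleosome band.

If the ladder returns on dilution, you have your answer. If every dose is overdigested but the control is intact, dilute further. A smear in the no-enzyme control instead points to dying cells or contaminating nuclease, so use fresh cells and buffers.

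Once calibrated, freeze single-use aliquots and repeat the titration for each new lot.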